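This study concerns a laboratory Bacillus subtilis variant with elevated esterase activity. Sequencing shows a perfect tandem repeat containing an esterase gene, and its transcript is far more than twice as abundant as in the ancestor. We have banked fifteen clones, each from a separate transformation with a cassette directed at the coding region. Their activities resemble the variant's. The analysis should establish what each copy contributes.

Activity will be interpreted only after insertions are assigned to copies. Pooling clones could falsely suggest redundancy if the influential copy was never disrupted.

We will pair a primer downstream of the insertion site with one upstream of the duplication for copy one, or spanning the junction for copy two. Product sizes will locate the cassette. Clones that have lost the duplication will be excluded.

If both classes occur, each will be compared with the variant. Otherwise, we will report the missing class's 95% upper recovery bound as 1 − 0.05^(1/n), about 18% for n = 15 independent clones. Its true share could be zero, so we will change tactics instead of simply collecting more.

We will try a homology arm specific to that copy's position, an unproven remedy whose products will also be mapped. We will inspect the junction for transcription reading into copy two and compare reporters containing no promoter, the native promoter, or junction plus promoter, monitoring growth for burden.

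Reporter differences will count as indirect support. A copy will be called necessary only if its disruption removes the elevated activity.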